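## Extra guide cassettes can cost precise knock-ins

In Cas9 homology-directed knock-in in Arabidopsis, at a locus where one guide already works well, such as ROS1 (about 3% precise knock-ins), adding guide cassettes for the same site to the donor construct lowers precise knock-ins, severalfold with three or four cassettes. This happens with both identical and different guides. Meanwhile, the share of plants positive by PCR across one insertion junction stays high. Adding guides to improve a working construct can therefore make it worse without a junction screen showing it.

Extra copies of a strong guide also give no clear rise in indels, an indirect measure of cutting. Cutting may already be saturated, with guide complexes competing or obstructing repair. Alternatively, the longer, more repetitive donor construct may impair delivery or repair.

## Judge constructs by the full-length allele

One correct junction does not show that the whole allele is correct. Across constructs with different cassette numbers, the junction-positive rate predicts precise yield poorly, so the construct with the most positives need not give the most usable plants.

Use junction PCR to find candidates. Count an event as precise only when primers outside both homology arms amplify the correct full-length allele, and choose between constructs on that rate.

## Where more cassettes are reasonable

At a locus where single guides target less well, such as EMB2410, extra cassettes usually raise junction positives, and some combinations raise precise yield while others do not. Pairing a weak guide with a proven one can improve on the weak guide alone, although at ROS1 the proven guide does better by itself. It isn't established that pooling entirely untested guides helps.

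The decline is known from one locus, using floral dip into a line already expressing Cas9 from the egg-cell DD45 promoter, mostly overlapping guides and 1 kb homology arms. It isn't established that single-guide yield predicts the response at other loci, in other species or at other Cas9 levels.

## Compare one cassette with three

Results differ between labs, so check the effect at your own locus. Transform one-cassette and three-cassette versions of your best guide side by side, with the same donor and Cas9 line, and compare full-length precise knock-ins. Several hundred first-generation transformants each is a starting point, to be increased if precise events are rarer than a few percent.

Until you have that comparison, keep a single cassette wherever one guide already gives efficient precise knock-in.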